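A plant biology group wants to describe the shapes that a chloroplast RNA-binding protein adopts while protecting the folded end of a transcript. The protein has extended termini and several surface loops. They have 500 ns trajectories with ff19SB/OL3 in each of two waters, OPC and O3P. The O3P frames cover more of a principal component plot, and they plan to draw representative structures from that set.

Find out which residues produce the extra spread before selecting any structures. The reason follows from how the plot is made.

For aligned coordinates, the principal component eigenvalues sum to the total variance:

Σ λₖ = Σ RMSFᵢ².

An atom fluctuating by 10 Å thus contributes as much as a hundred atoms fluctuating by 1 Å. A single unraveling terminus can fill the plot. With ff19SB/OL3, O3P can cause exactly this damage within hundreds of nanoseconds, so area covered cannot measure useful sampling.

To locate the motion, sum each residue's squared x, y and z loadings in the leading components. Where loops or termini dominate, view them for lost structure. Calculate protein RMSD apart from RNA RMSD, which may stay normal. A high, broad protein distribution suggests damage, while a narrow, shifted one may be relaxation.

Draw production structures from fixed-charge runs. Because OPC can itself disrupt interfaces and intricate RNA folds over microseconds, follow both kinds of contact against matched ff14SB/OL3 runs in SPC/E. Few complexes have been examined, so check this one directly.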